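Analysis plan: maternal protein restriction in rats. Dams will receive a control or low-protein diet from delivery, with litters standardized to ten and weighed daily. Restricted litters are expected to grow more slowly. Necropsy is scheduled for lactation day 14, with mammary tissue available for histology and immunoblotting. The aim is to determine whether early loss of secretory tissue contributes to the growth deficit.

Thoracic and abdominal-inguinal glands will both be primary samples. In mice, thoracic #3 can involute while the routinely collected #4 retains normal markers, so one site cannot speak for the whole milk supply. That evidence is narrow and may not extend to rats, which paired sampling will let us check.

We will record teat use and pup deaths, and photograph all six pairs in place. The same two anatomical positions will be removed and weighed in every dam, regardless of appearance, and never pooled. One side will be fixed, and the other frozen after removal of muscle and lymph nodes.

Each site will be assessed for alveolar abundance, nuclei per area, pSTAT3, pSTAT5, cleaved caspase-3 and β-casein. Diets will be compared within site, with the dam as the experimental unit. To test for a regional effect, we will compare each dam's thoracic-minus-abdominal difference between diets.

Alveolar loss with increased pSTAT3 and cell death and decreased pSTAT5 at either site will count as involution, interpreted alongside teat use. Negative conclusions will name the sites examined.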